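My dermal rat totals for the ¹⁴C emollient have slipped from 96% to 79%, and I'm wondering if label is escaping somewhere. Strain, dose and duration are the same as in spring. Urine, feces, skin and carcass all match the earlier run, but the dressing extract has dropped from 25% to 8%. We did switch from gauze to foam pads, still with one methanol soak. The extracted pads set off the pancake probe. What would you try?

Your missing label is almost certainly still in the foam. The dressing extract fell by 17 points, exactly as the total did, and the probe shows that activity remains. Foam can hold an oily emollient much more tightly than gauze, so one methanol soak is unlikely to remove it.

Cut up the saved pads and extract them three times with a better solvent for your emollient, such as ethyl acetate, or hexane with isopropanol if it is very lipophilic. Cover the swollen foam, sonicate for 15 to 20 minutes and squeeze it out in a glass syringe each time. Count the extracts separately, checking quench with a spike, and continue until one contains less than about 0.5% of the dose.

If you are still short, combust weighed pieces, provided the foam suits your oxidizer. Burn the whole pad in portions if possible, because the label will be patchy. Add what you recover to the unabsorbed dose. Since excreta, skin and carcass match the spring run, your absorption figure should stand without repeating the study.

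For the next run, going back to gauze is simplest. If you prefer foam, spike a few pads with the formulation, leave them for the full exposure time and confirm that your new extraction recovers at least 95%.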